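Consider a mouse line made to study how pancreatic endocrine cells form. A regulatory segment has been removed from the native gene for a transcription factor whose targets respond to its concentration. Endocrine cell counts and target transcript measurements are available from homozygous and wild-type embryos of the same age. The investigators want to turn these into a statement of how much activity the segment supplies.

Ordinarily one attributes the homozygote's shortfall to the missing segment, but this confounds protein quality with quantity.

As a rough model, let output depend on a × R, where a is activity per molecule and R is abundance, both relative to wild type. Output isolates a only when R equals one. If the segment restrains its own gene, deletion can push R to two or three. The product can then remain low enough to cause an obvious defect while greatly exceeding a.

Removing one copy lowers R, though feedback may prevent exact halving. Therefore cross Δ/+ with null carriers from the beginning, breeding Δ/Δ in parallel.

Intracellular flow fluorescence is background plus a signal proportional to abundance. With stage-matched cells and an antibody against a retained region, geometric means thus give R = (mutant − null)/(wild type − null).

Compare wild type primarily with whichever of Δ/− and Δ/Δ lies nearest one. Remaining excess may still hide some defect, while undershooting calls for a +/− control. Evidence comes from only one factor, so determine R for each allele.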